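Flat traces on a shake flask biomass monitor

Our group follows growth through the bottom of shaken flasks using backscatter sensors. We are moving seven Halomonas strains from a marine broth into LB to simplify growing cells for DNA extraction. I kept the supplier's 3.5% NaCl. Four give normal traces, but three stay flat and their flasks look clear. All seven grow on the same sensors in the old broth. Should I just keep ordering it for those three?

Before you reorder, try those strains in LB at 8% NaCl. The supplier's figure applies to the supplier's medium. Halomonas often needs more salt in LB, for reasons that remain unclear, so clear flasks at 3.5% don't show that a marine ingredient is essential. Extra NaCl by itself should recover around three in four failures of this kind.

1. Weigh out 10 g tryptone and 5 g yeast extract per litre, and bring total NaCl to 80 g, including whatever a premix contributes. This is the change most likely to solve your problem.
2. Set up fallback flasks with 20 g total NaCl per litre, as certain strains do better there. Include all seven strains, since even close relatives can differ.
3. Set the shaker to 28 °C or 37 °C, taking the one nearer each strain's recommended or isolation temperature.
4. Grow starters in the LB being tested, plus the old broth to prove viability. Don't declare a frozen inoculum negative before day 14.
5. Inoculate replicate flasks to OD600 0.05 using a spectrophotometer. Take a sterile baseline for each medium and salt level, then log to stationary phase, generally two to six days.
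6. Calibrate backscatter against OD600, because the signals aren't interchangeable. Obtain the rate from the slope of ln(OD600) against time, using at least two hours of exponential growth within the calibrated range. Select a salt level on both rate and maximum density.
7. Transfer recovered cultures into a fresh flask of the same recipe to verify growth, and log the base and NaCl as a pair.

Keep buying marine broth for any strain that fails at 2%, 3.5% and 8%, without assigning it a nutrient requirement unless that nutrient restores growth. Intermediate salt levels and magnesium remain open possibilities. Support for these settings comes mainly from microplates, and LB may give fewer cells, so check that your flasks yield enough for extraction.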